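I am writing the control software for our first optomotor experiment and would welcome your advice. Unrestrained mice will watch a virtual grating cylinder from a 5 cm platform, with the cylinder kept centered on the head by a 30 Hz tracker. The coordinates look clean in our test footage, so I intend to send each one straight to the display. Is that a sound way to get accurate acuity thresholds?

Every position correction is also something the mouse sees. A fast one can look like an object rushing closer, so the mouse jerks, triggers another correction and jerks again. Clean coordinates do not prevent this.

Plan to follow slowly instead. Drive the center alone with a running mean of 20 frames. Then test live mice, since footage cannot react, and log both head and center. Increase the frame count until corrections stop setting off repeated jerks, and keep it for every group. Twenty is only a practical starting guess, so trust the behavior.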